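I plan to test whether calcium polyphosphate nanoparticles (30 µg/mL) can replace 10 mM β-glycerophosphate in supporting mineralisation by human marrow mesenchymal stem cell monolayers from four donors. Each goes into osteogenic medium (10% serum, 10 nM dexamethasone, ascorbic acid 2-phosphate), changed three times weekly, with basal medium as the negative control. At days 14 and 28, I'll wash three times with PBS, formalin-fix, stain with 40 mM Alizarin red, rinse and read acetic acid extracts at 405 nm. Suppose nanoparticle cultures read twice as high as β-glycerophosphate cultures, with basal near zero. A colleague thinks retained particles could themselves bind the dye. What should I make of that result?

The obvious reading is that the nanoparticles support twice as much mineralisation as β-glycerophosphate. However, Alizarin red binds calcium deposits whatever their origin, and you are adding a calcium-rich solid that settles, sticks to matrix and enters cells. PBS washes will not reliably remove it, and the basal control contains no particles, so it cannot reveal this background.

The amount is large enough to matter. Twelve feeds supply about 360 µg of particles per mL of culture volume, or roughly 2 µmol of calcium. Retaining even part of that could rival the signal from a mineralised monolayer. It would also accumulate between days 14 and 28 in all four donors, just as real mineralisation would.

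Run the same dosing schedule on cell-free wells, fixed monolayers and live cells in basal medium, and measure alkaline phosphatase and osteogenic markers alongside. You need staining clearly above those particle controls. Your colleague's objection holds, and the doubled reading alone does not show that the particles can replace β-glycerophosphate.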